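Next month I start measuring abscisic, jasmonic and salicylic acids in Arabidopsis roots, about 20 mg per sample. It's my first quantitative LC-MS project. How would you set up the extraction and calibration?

Use a simple solvent extraction with a labelled internal standard for each hormone. Order D6-ABA, D5-JA and D4-SA now, as they correct for both losses and ion suppression.

Blot, weigh and freeze roots in liquid nitrogen immediately, ideally within 30 seconds of cutting, because wounding rapidly raises jasmonic acid. Aim for five or six biological replicates. Bead-mill frozen, then add 1 mL cold 80% methanol with 0.1% formic acid containing about 1 ng each of labelled ABA and JA and 5 ng of labelled SA.

Shake for 30 minutes at 4 °C, spin at 16,000 g for ten minutes and re-extract with 0.5 mL of standard-free solvent. Evaporate the pooled supernatants gently, stopping just short of dryness to avoid losing salicylic acid. Make up to 100 µL in 30% methanol and spin again.

Run a C18 water/acetonitrile gradient with 0.05% formic acid in negative mode, monitoring 263/153 for ABA, 209/59 for JA and 137/93 for SA. Prepare eight solvent calibrators from 0.05 to 200 ng/mL, with internal standards matching the final extracts, and fit area ratios with 1/x weighting. Run a blank containing only the internal standards too, since they can carry traces of unlabelled hormone, and reduce the spike if they contribute more than 20% of your lowest calibrator's response.

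Include extraction blanks, since SA background is common, and a pooled QC every ten injections. Practise on spare roots first, aiming for 80 to 120% spike recovery. If ABA is too weak, pool roots or add polymeric reversed-phase cleanup.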